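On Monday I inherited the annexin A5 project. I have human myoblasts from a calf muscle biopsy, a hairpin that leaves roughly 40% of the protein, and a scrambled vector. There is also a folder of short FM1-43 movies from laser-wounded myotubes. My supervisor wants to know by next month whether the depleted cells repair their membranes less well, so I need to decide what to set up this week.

With this much protein left, perhaps half my traces will be unclassifiable, and tallying obvious failures could understate the damage. I need each cell's fate. I will photograph numbered myotubes on gridded glass, wound them, and return after an hour. For each vector, I will divide missing wounded cells by all wounded cells.

The hairpin goes in about eight hours into differentiation, since earlier depletion may prevent fusion.

This has not worked uniformly elsewhere, so I will check that unwounded neighbors stay put and attached cells are viable.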